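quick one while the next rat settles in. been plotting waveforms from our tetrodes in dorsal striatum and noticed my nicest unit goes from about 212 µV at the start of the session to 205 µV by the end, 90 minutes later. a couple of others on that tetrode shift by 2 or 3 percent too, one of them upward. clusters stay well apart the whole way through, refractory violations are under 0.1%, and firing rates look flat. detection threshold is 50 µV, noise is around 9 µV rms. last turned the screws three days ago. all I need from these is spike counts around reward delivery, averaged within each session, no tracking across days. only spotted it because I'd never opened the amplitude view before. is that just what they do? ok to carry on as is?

Yes, that's just what they do, and you're fine to carry on. Going from 212 to 205 µV is about 3% in 90 minutes, which is a very stable recording. Tiny movements of the tissue relative to the tetrode bring some cells slightly closer and take others farther away, which is why one unit can grow while its neighbors shrink.

Drift would affect your counts if spikes slipped below threshold or crossed cluster boundaries. Your best unit ends at about four times threshold, and its whole change is smaller than your noise rms. With well separated clusters, clean refractory periods and flat rates, there's nothing to correct, so leave the screws where they are.

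In future sessions, a glance at the amplitude view during sorting is plenty. It only deserves a closer look if a cluster starts merging with another or the bottom of its amplitude distribution gets cut off at 50 µV. Go ahead and run the next rat.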